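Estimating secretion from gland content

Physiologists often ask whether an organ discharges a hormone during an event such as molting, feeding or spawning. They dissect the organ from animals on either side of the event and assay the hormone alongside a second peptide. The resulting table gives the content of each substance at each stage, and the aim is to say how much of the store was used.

An extract contains only the tissue that the dissector managed to collect. If a hormone is concentrated in one small, fragile region, losing that region removes most of it while barely affecting an evenly spread peptide. Where dissection is harder at one stage, the loss looks like selective secretion and can approach the whole store.

Therefore, map both substances by double immunolabeling, and accept the second as a recovery control only if it shares the hormone's location. Score the hormone-rich regions of every organ before extraction, exclude incomplete specimens on anatomical grounds alone, and list exclusions by stage. Gauge the possible error by deliberately trimming some organs from a single stage. Then apply 1 − (content after / content before) to intact organs taken close to the event, and seek a corresponding rise in the circulation.

When completeness is unknown, present the recovered amounts without a percentage and name tissue loss as a possible explanation. These precautions matter much less for evenly distributed hormones or organs that always come out whole.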